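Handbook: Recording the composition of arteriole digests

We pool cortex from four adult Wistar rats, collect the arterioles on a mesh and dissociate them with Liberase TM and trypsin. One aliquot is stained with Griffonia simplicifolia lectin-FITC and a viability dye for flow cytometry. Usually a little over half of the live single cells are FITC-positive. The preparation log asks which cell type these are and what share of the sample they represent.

1. Enter "Lectin-positive cells, presumptive vascular smooth muscle (%)". Although this lectin marks mouse brain endothelium, in these rat digests it labels smooth muscle and leaves CD31-positive endothelium unstained.
2. Count endothelium with anti-CD31, because the lectin gate counts the wrong cells and could roughly double your figure.
3. Co-stain an aliquot with lectin-FITC and anti-CD31-PE, since evidence is limited and results vary between labs. Expect two separate single-positive populations. If many cells carry both labels, the lectin alone cannot identify smooth muscle in your preparation.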